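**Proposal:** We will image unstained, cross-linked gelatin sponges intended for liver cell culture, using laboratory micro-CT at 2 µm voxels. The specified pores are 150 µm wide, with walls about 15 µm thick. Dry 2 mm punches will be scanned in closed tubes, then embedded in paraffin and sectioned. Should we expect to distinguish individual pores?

**Review:** Unstained protein on a laboratory X-ray source calls for some thought about contrast, since fine structure can vanish when its spaces hold something of similar density. That is probably why liver in wax gives mixed results between laboratories. With liver, you would check a narrow core against histology, using a long scan, drift correction and phase retrieval. Failing that, you would freeze-dry fixed tissue and embed it afterwards, accepting shrinkage to perhaps 30% of its volume.

The difficulty requires a filler in the pores during imaging, however, and your sponges meet wax only after the scan. Their walls will stand against air and span about seven voxels, so you should see the pores clearly. Scan the punches as supplied, inspect the reconstructions as you normally would, and then embed them as proposed.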